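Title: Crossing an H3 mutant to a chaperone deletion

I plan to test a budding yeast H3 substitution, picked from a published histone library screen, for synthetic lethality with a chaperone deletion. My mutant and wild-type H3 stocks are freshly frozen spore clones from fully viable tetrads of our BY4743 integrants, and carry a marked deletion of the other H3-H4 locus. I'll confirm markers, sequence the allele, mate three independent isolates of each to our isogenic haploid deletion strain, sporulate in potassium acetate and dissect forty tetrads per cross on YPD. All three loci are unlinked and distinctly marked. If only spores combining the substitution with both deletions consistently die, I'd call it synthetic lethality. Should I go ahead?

My first question is whether the substitution reaches the decisive spores as their only source of H3. The chaperone deletion parent contributes wild-type copies of both histone loci, but distinct markers let me identify spores that inherited neither. With three unlinked loci, one spore in eight should be the triple mutant, or roughly twenty from forty tetrads. The genotypes of dead spores can usually be inferred from their surviving sisters.

Could the parents carry extra chromosomes? Some H3 substitutions, and reduced histone dosage, disturb segregation, and a stock that had diploidized would give a triploid with widespread spore death. That would worry me in a long-passaged library strain. These stocks, however, are freshly frozen spore clones from fully viable tetrads, which argues strongly for normal haploids. A later change would be unlikely to affect all three isolates and should show up as poor general viability or irregular marker segregation. I don't see a need for a separate ploidy assay.

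Next I wonder whether losing one H3-H4 locus is enough to kill cells lacking the chaperone. The matched wild-type H3 cross tests exactly that. The mutant cross also yields spores with the substitution and histone deletion but an intact chaperone, which will show whether that background germinates poorly by itself.

Wild-type histone and chaperone protein inherited from the diploid could support a few divisions, but dilution should stop these spores well short of a colony. Conversely, a failure confined to germination could resemble a growth requirement. The dissection plates will already show whether the spores die as single cells or microcolonies, and that would refine the description without changing the cross.

I'm fairly confident that these risks are either small or exposed by the existing controls, so I would go ahead as planned. Consistent death confined to the triple mutant would support calling it synthetic lethality on YPD.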